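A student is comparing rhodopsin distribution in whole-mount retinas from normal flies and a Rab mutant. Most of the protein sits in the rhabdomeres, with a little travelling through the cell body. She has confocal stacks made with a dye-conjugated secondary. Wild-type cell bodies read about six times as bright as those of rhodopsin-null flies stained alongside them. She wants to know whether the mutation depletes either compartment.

First check that the faintest relevant compartment is detectable in wild type. The reason follows from how the image forms.

With a conjugated secondary, intensity is approximately I = B + kC, where B is background, C is protein concentration and k is detection gain. The difference between genotypes is therefore k(C_wt − C_mut). Even complete loss can lower intensity by only kC_wt. If that quantity is buried in background noise, normal and depleted cells look alike, however bright the destination. That circumstance calls for more gain through peroxidase and tyramide amplification.

Here the null supplies B, and wild-type cell bodies read about 6B. Thus kC_wt is about 5B, leaving ample room to see a decrease. Amplifying would needlessly sacrifice sharpness and approximate linearity.

She should use her existing stacks. For each compartment, using unsaturated images taken at matched settings, she subtracts background and divides to cancel k:

C_mut / C_wt ≈ (I_mut − B) / (I_wt − B).

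She then reports rhabdomeres and cell bodies separately, treating each fly as one replicate.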